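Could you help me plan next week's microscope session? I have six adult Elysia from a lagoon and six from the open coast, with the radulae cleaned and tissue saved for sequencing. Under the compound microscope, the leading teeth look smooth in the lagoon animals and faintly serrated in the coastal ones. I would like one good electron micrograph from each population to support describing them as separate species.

Book enough time to survey all twelve radulae. Your two pictures could conceivably come from one slug, because an Elysia with a smooth leading tooth can still carry denticles on older teeth. Light microscopy also overlooks fine serration.

First, mount each radula laterally, photograph it whole and assign tooth numbers in both directions from the leading tooth.

Spend most of the session taking electron micrographs along every reachable, fully developed edge, throughout the ascending and descending limbs. Keep going when neighbours agree. List each tooth's position, damage and state, tilting before you call it smooth. Class covered, dirty or fractured edges as unscorable.

Afterwards, tabulate denticulate out of scorable teeth by slug and limb. A lagoon animal is "smooth" only if both limbs lack denticles at your stated coverage and resolution. Report mixtures as "smooth or finely denticulate within one radula", picturing both states with positions.

We don't know how common mixtures are. If you find them, your species boundary needs support from tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA.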